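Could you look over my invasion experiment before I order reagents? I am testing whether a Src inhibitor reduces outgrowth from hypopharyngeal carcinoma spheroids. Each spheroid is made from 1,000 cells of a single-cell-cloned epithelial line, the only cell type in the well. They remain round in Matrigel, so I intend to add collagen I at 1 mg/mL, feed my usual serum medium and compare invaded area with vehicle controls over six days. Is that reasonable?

Yes, go ahead with the collagen. It becomes a liability when densely seeded cultures carry fibroblasts, which can contract and destroy the gel in about five days. Those cultures call for pure Matrigel, with invasion driven by endothelial and fibroblast-conditioned media. Your wells hold only a cloned epithelial line, so that source of contraction is absent. Neutralise the collagen, mix it with Matrigel on ice, embed the spheroids and keep your usual medium. Confirm that vehicle controls invade, then compare the increase in area from day zero across independent repeats.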